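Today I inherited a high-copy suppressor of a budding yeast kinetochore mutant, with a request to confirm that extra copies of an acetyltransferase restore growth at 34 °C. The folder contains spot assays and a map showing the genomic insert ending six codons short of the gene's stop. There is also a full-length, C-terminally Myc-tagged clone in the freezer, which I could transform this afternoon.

Without its stop, this gene must be translated into the vector, so I should treat it as a mutant. The Myc clone is tempting, but its tail could mimic that altered end and give me false confirmation. I will sequence both junctions and work out the actual product. Above all, I need the complete wild-type gene, untagged, with native promoter and 3′ UTR, in the library vector. I will spot it beside both existing plasmids and empty vector. Only comparable rescue from that clone lets me credit extra normal enzyme.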